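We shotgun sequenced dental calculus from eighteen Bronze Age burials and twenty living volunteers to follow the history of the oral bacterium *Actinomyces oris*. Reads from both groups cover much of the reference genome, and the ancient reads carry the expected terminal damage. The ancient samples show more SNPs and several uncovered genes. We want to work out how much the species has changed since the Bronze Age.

Start with how an alignment arises. Calculus contains many species, and a mapper places each read on the closest acceptable reference. An unlisted relative therefore contributes coverage, with authentic damage if it is old.

Suppose a fraction f of samples is dominated by a relative at distance D from the reference, and the rest by the target at distance d. Ignoring mapping losses,

mean distance ≈ (1 − f)d + fD.

For a gene with frequency p in the target and absent from the relative,

observed frequency ≈ (1 − f)p.

A change in f alone thus mimics both sequence evolution and gene gain. This is how *Candidatus* Tannerella abscondita, which lacks prtH and forsylisin, can pass for an early, less virulent *T. forsythia*. You must bring f to zero by identifying genomes independently of your reference, which leads to these steps.

1. Assemble each sample de novo and bin the contigs. Keep genomes at least 50% complete and under 10% contaminated, preferably 90% and 5%.
2. Add isolates and ancient and modern metagenome-assembled genomes from across *Actinomyces*, since the relative may be unnamed.
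3. Cluster at 95% average nucleotide identity. Confirm clades with species-derived and universal markers. Distrust poor singletons, and consider merging clusters at 93–95% that the tree does not separate.
4. Map competitively to representatives of all clusters, flag mixtures, and align SNPs per species. Assignments of unassembled samples remain provisional.
5. Annotate uniformly, build a pangenome, and estimate d and p by period within each species.

The formulas assume that genes present are detected. Plot genome quality beside the tree and confirm absences with reads, remembering that repeats assemble poorly and AT-rich genes can drop out of ancient DNA altogether.

How often this confusion affects *Actinomyces* is unknown. If your trend vanishes after separation, it reflected which species you sampled.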